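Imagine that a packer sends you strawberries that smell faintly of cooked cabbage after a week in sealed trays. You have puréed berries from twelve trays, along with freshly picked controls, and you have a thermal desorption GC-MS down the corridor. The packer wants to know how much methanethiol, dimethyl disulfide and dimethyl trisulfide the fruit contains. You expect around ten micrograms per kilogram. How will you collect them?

Hang a thin-film SPME device and one glass-jacketed PDMS stir bar together above the purée. Leave the sealed vial unstirred at 40 °C for 150 minutes, then desorb both in one tube. Why not use a steel-cored probe? Even with carbon in its coating, it can show no methanethiol, and such probes may overstate polysulfides. We suspect oxidation on steel, without proof. Laboratories disagree on how well this holds, so spike your berries with methanethiol alone, near 10 µg/kg, and see that it appears without the polysulfides growing.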